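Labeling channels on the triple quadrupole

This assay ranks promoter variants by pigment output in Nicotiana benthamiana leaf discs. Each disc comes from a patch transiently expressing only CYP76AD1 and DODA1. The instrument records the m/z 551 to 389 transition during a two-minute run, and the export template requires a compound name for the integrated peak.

1. Provisionally enter gomphrenin I. With no glucosyltransferase supplied, a leaf enzyme probably glucosylates betanidin at position 6, leaving little of the 5-O-glucoside, betanin.
2. Lengthen the C18 gradient until gomphrenin I and betanin standards separate. Both give this transition and absorb near 538 nm, so neither signal distinguishes them.
3. Compare the sample's retention time with both, then add each standard to its own aliquot. Keep the name whose standard gives one taller, unsplit peak. This check matters because the expectation rests on sparse evidence.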